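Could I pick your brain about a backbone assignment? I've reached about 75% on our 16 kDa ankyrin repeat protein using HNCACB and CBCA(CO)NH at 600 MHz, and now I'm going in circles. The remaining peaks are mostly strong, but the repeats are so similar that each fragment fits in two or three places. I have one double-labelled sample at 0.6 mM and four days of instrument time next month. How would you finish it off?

I'd spend the time on links that don't depend on CA and CB shifts, since those are what the repeats make degenerate. Your sample should be sufficient, particularly with a cryoprobe.

1. Record HNCO and HN(CA)CO, allowing about a day and a quarter together. Carbonyl shifts often separate otherwise identical connections.
2. Give a day and a half to HNN or (H)N(CA)NNH. This links each amide to its neighbours' nitrogens, which tend to be better dispersed.
3. Use the remaining day for a 15N NOESY-HSQC with about 100 ms mixing. Strong sequential amide NOEs will walk you through the helices, and an AlphaFold model helps with the loops.

Use 25 to 40% non-uniform sampling on the triple-resonance experiments to buy resolution. Keep the original conditions, and check an HSQC beforehand in case the sample has aged.

Meanwhile, align the repeats and mark positions that differ, especially Gly, Ala, Ser and Thr. Extend each fragment until it reaches one of these anchors. Run your peak lists through FLYA or I-PINE without fixing your assignments, because one misplaced fragment in the existing 75% can block several others.

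If a few stretches remain ambiguous, make 15N samples with Lys or Arg selectively unlabelled, or a conservative point mutant in the doubtful repeat. Each needs only an HSQC.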